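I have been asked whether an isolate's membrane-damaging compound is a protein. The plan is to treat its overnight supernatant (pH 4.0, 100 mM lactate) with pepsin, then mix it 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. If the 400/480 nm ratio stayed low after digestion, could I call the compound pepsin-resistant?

Digestion leaves the rest of a crude mixture in place, and bystanders in a sample can mute the assay meant to examine it. RNA clinging to a purified protein can mask its DNA binding, probably by covering the site.

My bystanders, acid and lactate, would outlast any protease. Such supernatant can dim pHluorin2 and flatten both peaks despite the MES, though the mechanism is unknown. Ratios then mislead in either direction, so I might call a destroyed peptide resistant.

After digestion, I will bring treated and mock-treated portions to pH 6.2 with NaOH. I will also excite every well at 440 nm, and interpret its ratio only if that reading sits below the mean of the 400 and 480 nm readings.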